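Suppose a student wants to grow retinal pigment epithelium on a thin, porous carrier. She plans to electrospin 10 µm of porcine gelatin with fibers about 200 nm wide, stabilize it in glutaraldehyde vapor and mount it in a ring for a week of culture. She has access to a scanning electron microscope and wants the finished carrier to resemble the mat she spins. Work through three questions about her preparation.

**Why is imaging the fresh mat insufficient?**

The vapor is humid and can swell and merge fibers, closing the pores. A bare sheet this thin can also break during mounting.

**What alternative should she prepare?**

She should spin the gelatin onto about 175 µm of polyvinylpyrrolidone (PVP) fibers. On this base, gelatin fibers hold their shape and width through 60–120 minutes of vapor at room temperature. Ninety minutes over 25% glutaraldehyde, in a fume hood, gives more than a week of stability in saline. The PVP turns into a brittle film, which can support dry mounting and then dissolve.

**What would show whether she needs it?**

She should treat bare, foil-backed and PVP-backed pieces from one spin in separate, identical jars, measuring diameter and pore area initially, after crosslinking and after washing. PVP conceivably shields gelatin by taking up water, but equally good fibers on foil would turn me toward simple anchoring, and intact bare fibers would persuade me that no protection was needed. She should choose bare gelatin if it stays fibrous and mounts whole, and otherwise try PVP first.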